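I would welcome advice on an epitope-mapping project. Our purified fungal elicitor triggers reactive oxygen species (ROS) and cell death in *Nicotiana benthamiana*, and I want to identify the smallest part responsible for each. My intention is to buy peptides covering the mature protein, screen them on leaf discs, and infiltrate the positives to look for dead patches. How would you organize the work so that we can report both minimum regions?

Plan to retest any ROS-active peptide that fails to kill as a His-tagged maltose-binding protein (His-MBP) fusion before deciding that death needs more sequence. The SNP22 segment of SGP1 gives ROS without obvious death when free, yet kills as this fusion, so peptides alone can send you looking for residues you don't need. Stability, folding or effective dose might explain it. The effect is known only from visual scoring in that family, and your protein will need its own comparison.

1. Scan overlapping 30-mers for ROS. Look for positives sharing a core that remains active when trimmed. Treat negatives cautiously, because short peptides may miss a segment.

2. Infiltrate the active peptide, well dissolved, at 1, 10 and 50 µM. On the same leaves, include full-length protein to show that the tissue can respond, and a solvent-matched inactive peptide to reveal nonspecific injury.

3. If the peptide does not kill, make the His-MBP fusion with exactly its residues, since adding native flanks would change length and format together. Infiltrate at 1 µM beside carrier purified identically. Death here shows what the segment does on the carrier and does not establish activity without it.

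4. Introduce alanine substitutions into both peptide and fusion, then confirm the important ones in the whole protein. You want largely the same substitutions to remove both responses, although the match need not be perfect.

5. State each minimum with its format and assay, for example as the shortest lethal fusion and the shortest ROS-active free peptide.

If your free peptide kills specifically, finish the project with peptides. If both formats fail, verify the insert and test a longer stretch. If the fusion kills while peptide and carrier do not, build your death truncations as fusions and order your ROS truncations as peptides.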